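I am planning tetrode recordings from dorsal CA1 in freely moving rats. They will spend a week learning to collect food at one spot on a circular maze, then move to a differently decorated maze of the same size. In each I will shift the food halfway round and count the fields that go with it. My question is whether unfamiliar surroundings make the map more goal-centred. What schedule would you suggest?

Most people would compare the last day on the old maze with the first day on the new one and call the difference novelty. However, the new maze is also the rat's second. In one preparation using head-fixed mice on tactile belts, CA1 shifts toward following the reward on the second belt and remains about as biased after four days of training. Findings vary across laboratories, with only a modest increase in a virtual-reality setup, so for rats this is a reason to run a check.

1. Fix the scoring first. Record equal blocks of laps before and after moving the food. Scaling the belt criteria to your circle gives starting cutoffs of up to 30 degrees for stationary fields and 150–180 degrees for goal-following fields, with the rest intermediate. Give all three proportions for each rat, and the number of cells without a field in one or both blocks.
2. Test a few trained rats on the original maze, then on a new maze a day later. If the proportions are similar, proceed from that baseline and assume no goal bias. A clear move toward the goal calls for the full design below.
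3. Alternate which maze rats learn first, and keep first-maze and second-maze results apart.
4. Return a control group to the original maze for its second test. This accounts for the additional day and for having seen the food move before.
5. Most importantly, let another group run as many fixed-food laps on the second maze as on the first before testing it there. These rats will also have more practice overall, so a lasting bias would not prove that order itself is responsible.

If training removes the bias, familiarise rats before future maze comparisons. If the trained group keeps it, report a lasting second-maze difference and leave the novelty-only claim out of the paper.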